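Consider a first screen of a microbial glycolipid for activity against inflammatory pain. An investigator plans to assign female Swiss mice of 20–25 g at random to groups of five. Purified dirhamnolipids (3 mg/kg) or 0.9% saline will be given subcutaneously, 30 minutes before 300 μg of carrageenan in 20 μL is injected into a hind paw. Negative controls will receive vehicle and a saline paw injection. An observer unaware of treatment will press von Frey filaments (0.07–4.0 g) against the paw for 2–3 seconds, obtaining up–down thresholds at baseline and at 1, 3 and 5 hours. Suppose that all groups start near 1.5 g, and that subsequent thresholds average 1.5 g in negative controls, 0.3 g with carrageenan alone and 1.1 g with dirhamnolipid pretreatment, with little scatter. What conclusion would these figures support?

The dose amounts to 60–75 μg of dirhamnolipid per mouse. From the subcutaneous depot, it may remain locally, bind albumin, enter the circulation or be broken down to sugar and fatty acid components. Losses along this route would reduce an effect rather than create one, and an active metabolite would still count as activity of the treatment. As a surfactant, it could conceivably disperse the carrageenan and weaken the stimulus. However, with the usual injection site away from the paw, only a tiny fraction would reach the 300 μg of carrageenan, and both substances are anionic, so direct neutralisation is implausible.

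The material left at the injection site could irritate tissue, and pain in one place can suppress responses in another. To explain these figures, such a small dose would have to cause substantial irritation lasting over five hours. That is unlikely, and inspection of the site would help to confirm it.

The final step converts paw sensitivity into a withdrawal movement, so sedation or weakness could raise thresholds without relieving pain. No group receives dirhamnolipid alone to test this. Still, the impairment would have to raise thresholds nearly fourfold throughout the session, which should be noticeable in handling and has no obvious basis at 3 mg/kg of this glycolipid. The measurement itself is sound, since all values lie well inside the filament range and the stable negative controls argue against effects of paw injection or repeated testing.

The figures support the conclusion that dirhamnolipid pretreatment substantially reduces carrageenan-induced mechanical hypersensitivity in female Swiss mice, preventing 0.8 g of a 1.2 g fall, or about two thirds. This is a positive first screen. It does not distinguish reduced inflammation from direct analgesia or show reversal of established pain, and a dose–response study with paw swelling and a motor test would be the natural next step.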